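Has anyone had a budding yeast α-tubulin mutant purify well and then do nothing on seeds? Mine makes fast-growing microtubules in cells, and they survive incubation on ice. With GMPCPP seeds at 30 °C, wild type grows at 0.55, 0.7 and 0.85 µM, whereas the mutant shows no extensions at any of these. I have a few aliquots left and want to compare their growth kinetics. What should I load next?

Most people would load more mutant, but your cell observations argue for less. Tubulin that favors assembly can nucleate or aggregate in solution at concentrations that suit wild type, and adding more would worsen that. Bare seeds alone cannot tell you whether this is happening.

Spend the next aliquot on pure mutant at 0.45, 0.3, 0.2, 0.15 and 0.1 µM. If extensions appear, get replicated rates at several concentrations nearby. Plot rate against concentration for each protein and fit v = kC − b. Even without overlapping ranges, the slopes let you compare apparent on-rates.

Dilution doesn't always succeed. In that case, combine the proteins 1:1 at your three original totals, alongside pure wild type at those totals. Include wild type alone at 0.425 µM, the most any blend contains. If it cannot grow but the blends can, your mutant is taking part. There is little precedent for blending, so don't skip that check, and present the rates as the blend's rather than converting them into pure-mutant values.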